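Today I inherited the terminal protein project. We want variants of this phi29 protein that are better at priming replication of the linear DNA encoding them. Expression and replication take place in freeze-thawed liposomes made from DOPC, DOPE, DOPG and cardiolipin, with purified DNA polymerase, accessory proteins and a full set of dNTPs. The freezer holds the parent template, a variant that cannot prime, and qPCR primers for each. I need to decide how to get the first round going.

I should keep the existing membrane and go straight to a normal mock selection. What matters is whether the benefit of a good gene stays with that gene. It might not if the gene's enzyme made a missing nucleotide, because small products can feed neighboring liposomes even when charged. That would call for about 30 mol% cholesterol and a mixing test with separately prepared populations.

Our mix already provides every dNTP, though. The selected product is a protein, which is retained by the bilayer and becomes covalently attached to the DNA it primes. Nucleotides moving between vesicles cannot rescue a variant that fails to prime, so I have no reason to reformulate.

I'll premix the controls, load them sparsely, and digest external DNA with DNase. From replicate qPCR readings, I'll calculate each template's amplification as E^(Ct_start − Ct_end), with E being its per-cycle factor. The ratio of parent to mutant amplification gives my enrichment and a rough guide to the number of rounds. If it is weak, I'll try less DNA to reduce co-encapsulation.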